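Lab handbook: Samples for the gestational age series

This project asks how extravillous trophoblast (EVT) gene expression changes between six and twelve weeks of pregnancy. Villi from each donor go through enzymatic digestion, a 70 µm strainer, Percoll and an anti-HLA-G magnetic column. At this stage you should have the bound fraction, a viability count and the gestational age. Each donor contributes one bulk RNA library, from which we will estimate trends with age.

Most people would first run a second column to improve purity. However, weakly HLA-G-positive syncytiotrophoblast fragments that reached the first eluate may simply be captured again. If their abundance differs between early and late samples, their RNA can create a false age trend.

1. Keep the eluate on ice and inspect a Hoechst-stained aliquot by microscopy. Nuclear staining distinguishes mononucleated EVTs from fragments, which hold about 5–15 nuclei and span 25–80 µm.
2. Score several hundred objects for every donor. Carryover is not well documented and probably varies with digestion.
3. Spread the suspension thinly and pipette out the large fragments under the microscope. This step matters most, because each fragment contributes far more RNA than one EVT.
4. Save the removed material, since it provides a syncytial reference.
5. Count again. Zero fragments in 600 objects indicates less than about 0.5% with 95% confidence.
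6. Wash the cells cold and lyse promptly to preserve RNA.
7. Before fitting trends, confirm that CGB-family expression is far below the reference, because high levels suggest remaining fragments.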